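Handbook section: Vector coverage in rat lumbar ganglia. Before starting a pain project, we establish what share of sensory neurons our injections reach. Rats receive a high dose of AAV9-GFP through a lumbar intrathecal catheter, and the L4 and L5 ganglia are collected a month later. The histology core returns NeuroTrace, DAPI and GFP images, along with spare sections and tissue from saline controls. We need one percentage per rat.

A quick NeuroTrace-only count can understate coverage and overlook toxicity. This concern comes from mice, so measure it in rats.

1. Outline nucleated NeuroTrace neurons (N) with GFP hidden, keeping selection impartial. Count positives (P) using a saline-derived threshold.
2. Search GFP for unoutlined, nucleated neurons above that threshold (A), because intense expressers can lose Nissl staining.
3. Report 100 × (P + A)/(N + A) beside 100 × P/N to show the difference.
4. Score adjacent hematoxylin and eosin sections blind, because satellite cell nodules can replace neurons. If lesions appear, write "percentage of surviving neurons."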